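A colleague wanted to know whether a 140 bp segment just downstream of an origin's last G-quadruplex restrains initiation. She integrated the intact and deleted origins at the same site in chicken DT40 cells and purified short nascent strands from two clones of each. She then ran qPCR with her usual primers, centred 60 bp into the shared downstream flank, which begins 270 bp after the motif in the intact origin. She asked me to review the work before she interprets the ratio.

Reading a higher signal as relief from inhibition could give this segment a function it lacks. Her amplicon lies 330 bp from the motif in the intact origin but only 190 bp away after deletion. Nascent strand signal is peaked, and such a move could roughly double it, although that estimate is thinly supported. She should measure the deletion with a new pair centred 200 bp into the flank, restoring 330 bp, and calibrate both pairs on the corresponding genomic DNA. Only a difference that persists at several matched distances would support her idea.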